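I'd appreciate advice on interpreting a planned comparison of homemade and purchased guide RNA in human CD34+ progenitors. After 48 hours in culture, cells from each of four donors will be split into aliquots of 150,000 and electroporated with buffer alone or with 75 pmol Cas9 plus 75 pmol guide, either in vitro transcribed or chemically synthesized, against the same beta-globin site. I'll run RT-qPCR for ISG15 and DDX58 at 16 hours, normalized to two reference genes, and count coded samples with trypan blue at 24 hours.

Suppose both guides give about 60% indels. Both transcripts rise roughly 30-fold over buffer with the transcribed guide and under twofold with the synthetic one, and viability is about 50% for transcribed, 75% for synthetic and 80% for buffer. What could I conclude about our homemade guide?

A dose of 75 pmol is roughly 2.4 µg of single guide, or 300 million molecules supplied per cell. Even if only a small fraction enters, that is ample for RIG-I, which senses the 5′ triphosphate and base-paired RNA typical of transcribed guides. Synthetic guides normally lack that triphosphate.

Unequal delivery or cutting could make one guide look more toxic. However, both give about 60% indels, and the synthetic guide costs only 5 percentage points of viability against buffer, compared with 30 for the transcribed guide. Editing may be near its plateau and hide modest dose differences, but these would hardly explain a more than 15-fold gap in induction.

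Timing could also matter, since interferon itself may peak within hours. ISG15 and DDX58 transcripts persist longer, so 16 hours is suitable. Trypan blue misses early apoptotic and disintegrated cells, which would more likely understate the damage.

The homemade guide, as prepared, therefore edits comparably but provokes a strong interferon-stimulated gene response and lowers viability by about a third relative to synthetic guide. RIG-I sensing of the triphosphate is the likeliest cause, although the comparison does not separate it from double-stranded by-products or prove that interferon causes the deaths. Phosphatase treatment and repurification is the sensible next step.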